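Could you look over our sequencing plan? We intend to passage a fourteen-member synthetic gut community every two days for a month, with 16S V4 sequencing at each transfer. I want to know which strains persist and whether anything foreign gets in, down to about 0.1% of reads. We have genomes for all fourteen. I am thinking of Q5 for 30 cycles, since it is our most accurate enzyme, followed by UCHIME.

Measure chimera formation before committing, because hybrids of your strains could look like invaders. Despite its accuracy, Q5 can give roughly 8% chimeric reads on a simple V4 mixture at 30 cycles, versus 1–2% for AccuPrime or KAPA HiFi, and UCHIME can let half through. Amplify pooled DNA from your fourteen strains with all three at 25 and 30 cycles, then score against all possible reference chimeras with mothur's seq.error. Switch if chimeras clearly fall while yield holds and denoised errors stay acceptable. Run every transfer with one enzyme and the fewest cycles that suffice.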